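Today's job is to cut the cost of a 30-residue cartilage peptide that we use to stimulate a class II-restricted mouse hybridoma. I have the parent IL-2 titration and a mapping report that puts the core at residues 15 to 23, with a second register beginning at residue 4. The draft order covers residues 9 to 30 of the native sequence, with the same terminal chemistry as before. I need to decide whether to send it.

Shortening would worry me if it removed any of the four native residues just before the core. Those can add severalfold to potency, so I would normally keep them even if they overlapped another register. Here they are residues 11 to 14, and the draft starts at 9, leaving all four intact. The other register's first anchor is removed without touching them. There is nothing to redesign. I will send the order as written and run our usual titration against the parent, confirming EC50 and maximum before switching stocks.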